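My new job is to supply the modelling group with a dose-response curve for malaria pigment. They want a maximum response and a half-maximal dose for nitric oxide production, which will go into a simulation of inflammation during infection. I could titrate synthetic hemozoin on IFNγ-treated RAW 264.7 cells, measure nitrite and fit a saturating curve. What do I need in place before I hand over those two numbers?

The simulation will treat my numbers as properties of natural pigment, but even a perfect fit describes only the powder I used. Fast or unstirred acidification makes aggregates of roughly 0.1 µm crystals, and there is a mouse macrophage line in which these do more per microgram than parasite-sized synthetic ones. I can't just scale my curve down, though. In IFNγ-treated mouse lines, acid-precipitated hemozoin of unrecorded size can produce less nitric oxide than the real pigment.

So I need a defined batch first. I'll give 500 mg hemin 30 minutes of gentle stirring in 100 ml degassed 0.1 M NaOH. With the stirrer still running, I'll bring it to about pH 4 with drops of propionic acid over 20 minutes. It then sits undisturbed for 18 hours at 70°C. Cleanup is three 3-hour washes with 0.1 M sodium bicarbonate, interleaved with water, then three methanol and water cycles, then vacuum drying over phosphorus pentoxide.

The standard infrared bands won't tell me which product I have. I want scanning electron images of uniform 0.8–1.0 µm crystals, plus (031) and (131) powder reflections around 0.3° wide at half maximum with Cu Kα, bearing in mind our instrument's broadening.

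Before using any older stock, I'll plate it next to this batch at 5, 25 and 50 µg/ml, both with 100 U/ml IFNγ and without, and take nitrite at 24 hours. Persistent differences rule the old stock out. If both are active and agree, it is cleared for nitrite, and any further model output needs its own comparison.

The step the model depends on most is titrating natural pigment in parallel, with both dose axes expressed as heme. If the curves coincide, I'll send the synthetic fit. If they separate in either direction, I'll document the gap and send parameters fitted to natural pigment.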